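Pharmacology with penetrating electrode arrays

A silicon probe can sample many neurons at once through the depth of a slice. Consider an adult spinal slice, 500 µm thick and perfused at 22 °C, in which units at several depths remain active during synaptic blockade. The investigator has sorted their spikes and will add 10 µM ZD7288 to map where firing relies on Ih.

The exposure must suffice for the most deeply buried cells. Although the chamber exchanges quickly, Ih block can take 70–90 minutes to approach completion, probably in part because the drug penetrates slowly. A map made at 15 minutes could therefore show a resistant core that merely reflects unfinished block.

A probe cannot establish when block is complete, because firing may hold steady while the current declines. Calibration requires voltage clamp of cells near the slice's center, at the same temperature and flow. Deliver 1.5-second steps from −60 to −130 mV, subtract instantaneous from steady-state current, and follow 1 − I(t)/I(baseline) until it flattens near one.

Without calibration, apply ZD7288 for 90 minutes, recognizing that this figure has limited support. Maintain synaptic blockade and compare minutes 85–90 with the five minutes preceding application. Map units as inhibited if they retain at most 20% of their rate. Waveform tracking and equally long vehicle runs reveal drift and rundown, although neither excludes drug actions on other channels.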